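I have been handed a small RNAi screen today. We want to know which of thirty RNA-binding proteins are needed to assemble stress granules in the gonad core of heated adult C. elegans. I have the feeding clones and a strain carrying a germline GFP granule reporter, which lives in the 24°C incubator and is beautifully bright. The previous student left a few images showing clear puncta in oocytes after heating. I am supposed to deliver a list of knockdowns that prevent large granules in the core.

The usual approach would be to run the RNAi at 24°C so that the transgene stays on, but that would remove most of the response I am screening. Worms raised at 24°C seldom make large core granules when heated. Even the empty-vector animals would look like hits. The old images are no reassurance, since oocytes still form granules after warm rearing, and an hsp-16.2 reporter would still switch on too.

So the screen has to be grown at 20°C, and I will arrange the rest around that.

1. I will check that the reporter stays visible at 20°C. If it silences, I will use endogenously tagged TIAR-1 or stain for CGH-1.
2. I will keep every group fed at 20°C from hatching and log the real incubator temperature. I cannot count on a night at 20°C to reset worms grown warm.
3. About two days after plating L1s on the clones, I will pick mid-L4s and give them another 18–20 hours at 20°C.
4. I will submerge sealed, seeded plates at 31°C for three hours, leaving matched plates at 20°C.
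5. I will stagger the plates so that each is imaged straight away, because the granules dissolve over about four hours.
6. I will call each core large, small or none, using cutoffs from pilot images of heated and unheated worms grown at 20°C. Perinuclear P granules will not count, and oocytes get their own column.

Before believing any hit, I want large granules in roughly nine in ten heated empty-vector animals and almost no unheated ones. If only their oocytes respond, I will check the temperature log and the strain's tiar-1 genotype before touching the heat dose.

The evidence for this rearing effect is narrow, and its mechanism is unknown. One extra empty-vector plate raised at 24°C will show me how much it matters in our strain.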